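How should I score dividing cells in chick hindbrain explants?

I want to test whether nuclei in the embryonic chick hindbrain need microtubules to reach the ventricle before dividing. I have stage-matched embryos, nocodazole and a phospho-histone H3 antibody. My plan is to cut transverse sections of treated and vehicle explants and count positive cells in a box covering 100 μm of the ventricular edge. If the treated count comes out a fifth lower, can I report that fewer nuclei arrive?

That report could mistake cells lying farther apart for cells failing to arrive. In embryonic day 13 mouse cerebral wall slices, 10 μM nocodazole makes the apical (ventricular) surface about 1.2–1.3 times as long. That is enough to take a fifth off the count per 100 μm with the number of mitoses unchanged, and a fixed box conceals it. The size of the effect isn't established for chick hindbrain, and even the mouse results differ between labs, so find out what your explants do.

1. Image the whole ventricular edge between two landmarks that you can recognize in both groups, such as the floor plate and the rhombic lip. Use sections at matched levels from the same stage-matched explants that you will count.

2. Trace along that edge, following its curves. Divide the treated length by the vehicle length to get your expansion factor. This is the measurement that matters most, and the mouse figure cannot stand in for it.

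3. If the surface has kept its size, use the raw densities. If it has lengthened, a workable adjustment is treated density × expansion factor, which you compare with the unadjusted vehicle density. Suppose you count 8 cells per 100 μm with drug and 10 with vehicle. A factor of 1.2 would bring the treated value to 9.6.

4. Remember that a transverse trace captures only one direction. Any spreading along the head-to-tail axis would also leave fewer cells in each section. A shortfall as small as that between 9.6 and 10 could conceal an equal or greater number of mitoses, so it would not demonstrate a migration defect by itself.

5. Read the counts alongside the lengths. Finding expansion would not show that migration is intact, because the drug could both spread cells out and reduce arrivals.

Add the tracing to your protocol, and base your report on the comparison that takes length into account.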